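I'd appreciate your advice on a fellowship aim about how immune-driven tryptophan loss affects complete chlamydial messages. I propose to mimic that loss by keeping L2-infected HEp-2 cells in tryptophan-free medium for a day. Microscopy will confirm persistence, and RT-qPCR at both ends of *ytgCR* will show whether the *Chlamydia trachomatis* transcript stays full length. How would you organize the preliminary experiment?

Add a group that receives 120 µM indolmycin in your tryptophan-free medium. Medium alone can give you persistent bacteria with an undiminished *ytgCR* 3′:5′ ratio, even though indolmycin and the immune signal you are modeling, interferon-gamma, both depress it. Microscopy thus cannot tell you that a flat ratio is a true negative.

Process that group alongside fed and withdrawal-only HEp-2 cultures on a single timetable, recording *trpB* expression and the ratio for each. Investigate the setup if neither treatment moves the ratio. Build the aim around indolmycin unless the medium lowers it unaided.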